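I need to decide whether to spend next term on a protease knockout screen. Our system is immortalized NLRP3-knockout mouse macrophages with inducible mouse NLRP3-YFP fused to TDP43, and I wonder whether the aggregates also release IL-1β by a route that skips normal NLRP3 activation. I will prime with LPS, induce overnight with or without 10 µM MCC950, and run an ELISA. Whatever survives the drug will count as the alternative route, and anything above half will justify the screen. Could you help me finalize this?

Your rule would approve the screen whether or not a second route exists. The TDP43 fusion clusters and signals without a trigger, and it loses little or no IL-1β output at 10 µM MCC950. An unmutated binding site and early dosing do not prevent this. The surviving signal therefore cannot be assigned to another pathway. Base the decision on the following experiment.

1. Make a Walker A mutant of the same fusion to disable ATP binding by NACHT. Adjust induction until mutant and parent show similar expression. This is the most important addition, because it tests directly whether release needs that domain.

2. Replace MCC950 with CY-09 at 1.56–6.25 µM, oridonin at 0.5–2.5 µM or RRx-001 at 0.1–0.5 µM. Each suppresses this fusion dose-dependently. G5 also works at 0.31–1.25 µM, but it is a deubiquitinase inhibitor and acts indirectly.

3. Run the R258W disease mutant alongside to show that your drugs are active.

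4. Run a trimerized pyrin domain too, and use only doses that leave its output intact. It needs no NACHT, so inhibition there suggests that you are affecting priming, viability or later steps in the pathway.

5. Give drug or vehicle first, wait 30 minutes, and add LPS and inducer. Collect the medium about 11 hours later.

6. Measure IL-1β and convert each drug response to 100 × treated/vehicle for that construct. Do not count the remainder as a separate route, since inhibition may simply be incomplete.

7. Compare the vehicle-treated Walker A mutant with its parent. Loss of release at matched expression means that signaling still runs through NACHT, however little MCC950 does.

Drop the rule based on half the signal surviving MCC950, and commit the term to the screen only if substantial release persists in the Walker A mutant.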